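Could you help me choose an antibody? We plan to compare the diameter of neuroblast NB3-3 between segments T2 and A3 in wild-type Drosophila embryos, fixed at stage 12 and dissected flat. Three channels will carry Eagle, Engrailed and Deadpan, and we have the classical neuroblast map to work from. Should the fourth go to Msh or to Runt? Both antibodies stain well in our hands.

Most people would worry about neuroblast death changing the pattern, but the thoracic Eagle-positive cells that die do so after your stage.

My concern is that you are naming a cell by labels assumed to be unique in two different regions. Wherever an unlisted population shares those labels, its properties get credited to the target, and adding another shared label changes nothing. In stool from people with short bowel syndrome, several genes agree in signalling a bile acid pathway that is largely missing, probably because other bacteria carry similar genes. A more selective gene is needed.

Here, Eagle, Engrailed and Runt would all agree on the wrong thoracic cell, so a difference between two cell types could pass for regional growth control.

Choose Msh. At stage 12, thoracic hemisegments have five Eagle-positive neuroblasts, against four in the abdomen. The extra one, provisionally NB3-4, is Msh-positive and sits where you would expect NB3-3. Set aside the two Engrailed-positive cells, leaving three in T2 and two in A3. Measure the Msh-negative one in each, which in T2 lies immediately lateral to the extra cell.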